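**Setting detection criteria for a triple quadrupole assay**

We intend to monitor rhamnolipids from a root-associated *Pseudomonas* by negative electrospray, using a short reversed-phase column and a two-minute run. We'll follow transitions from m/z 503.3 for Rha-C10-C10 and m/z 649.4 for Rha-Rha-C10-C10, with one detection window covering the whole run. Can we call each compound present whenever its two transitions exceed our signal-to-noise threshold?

**Best answer**

Give each compound its own retention window first. Transitions identify an ion without showing that its molecule existed before ionization.

In positive-mode LC-MS of an Arctic *Pseudomonas*, weak di-rhamnolipid signals coincide with the same-chain mono-rhamnolipids, although NMR sees only mono-rhamnolipid in the purified peaks. The source probably adds a rhamnose. Whether this carries over to negative mode or your strain is unsettled, so start with the same precaution and test your setup.

Lengthen the gradient until the two standards resolve. Inject their mixture and an extract at similar mono-rhamnolipid loading, recording both channels throughout. Overlay the 503.3 and 649.4 traces. A small 649.4 response beneath the resolved mono standard indicates that your instrument generates the heavier ion. Don't dismiss the main 503.3 peak as a fragment just because something heavier accompanies it.

Call the di-rhamnolipid present when it has a separate peak at its standard's time. When its weak signal occurs only in the mono window, report Rha-C10-C10 and record the other response as a suspected artifact.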